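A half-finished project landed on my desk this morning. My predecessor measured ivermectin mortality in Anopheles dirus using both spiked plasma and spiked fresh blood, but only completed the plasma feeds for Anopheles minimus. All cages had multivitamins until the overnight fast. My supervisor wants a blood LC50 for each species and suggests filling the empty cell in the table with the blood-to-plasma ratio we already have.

The ratio comes from An. dirus, and the empty cell belongs to An. minimus. Plasma weakens ivermectin's effect in the first species and strengthens it in the second. Borrowing the ratio would therefore push an already low An. minimus LC50 even lower. The reversal is unexplained, so arguments about protein binding cannot supply a factor either. I need actual feeds on fresh whole blood.

I should repeat An. dirus as well, since that much vitamin exposure can leave its LC50 more than half again too high. No such shift is established for An. minimus.

For the new cohorts, two days of 5% multivitamin syrup in 5% sucrose, starting at emergence, will be followed by plain 10% sucrose. At 5–7 days old, after 16–20 hours on water, they get their blood meal. I will keep engorged females on 10% sucrose, count deaths for ten days and fit each species with its own baseline mortality.

The short course should avoid most of the inflation. Its survival advantage is less certain, so I will run unsupplemented cage mates alongside.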